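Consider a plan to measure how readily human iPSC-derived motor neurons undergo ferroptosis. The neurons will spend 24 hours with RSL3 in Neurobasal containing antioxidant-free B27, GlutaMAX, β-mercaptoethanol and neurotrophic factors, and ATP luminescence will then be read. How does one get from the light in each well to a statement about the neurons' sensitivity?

The notable ingredient is β-mercaptoethanol (BME). It protects mixed mouse motor neuron cultures from RSL3 even with antioxidant-free B27. Results differ between labs, and human neurons need their own test, which follows from how the signal arises.

Light is background plus a contribution from living cells, so:

Viability = (treated − blank) / (vehicle − blank).

This ratio removes background and baseline health. Protection against the drug raises only the numerator, so it survives normalization. One curve therefore cannot separate resistant neurons from protective medium. You need one batch split between media with and without BME, each with its own vehicle, cell-free blank and RSL3 plus 1 µM ferrostatin-1 wells.

Next, account for carryover:

Remaining BME = starting concentration × retained volume / final volume.

An equal-volume addition leaves half. Exchange the medium fully, and prepare twofold RSL3 dilutions, from 2 µM to below 1 nM, in each medium.

Compare at 24 hours, reporting any harm from removal alone. If the curves match, keep your recipe. If BME reduces killing and ferrostatin-1 rescues the BME-free neurons, treat without BME and state the medium with the result.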